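A mouse geneticist naturally assumes that a conditional allele works normally until the enzyme Cre deletes it. In one Atf4 allele, however, the inserted DNA disrupts splicing, so homozygous controls already lack the protein and deletion seems to do nothing. Any control that has already done the treatment's work conceals its effect.

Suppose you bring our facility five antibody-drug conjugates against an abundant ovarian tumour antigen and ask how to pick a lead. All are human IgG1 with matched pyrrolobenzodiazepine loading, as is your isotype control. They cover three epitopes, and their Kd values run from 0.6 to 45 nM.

Like the Cre-free mouse, your isotype is already affected by what it carries. It kills cultured cells, probably at concentrations too low for your weakest antibody to bind appreciably, making that candidate look useless. A faulty allele can be replaced, but this control needs its payload, so we change the selection test.

Please don't require a win over isotype in culture, even as a lenient pass/fail rule, because a moderate binder can fail and still be best in vivo. Submit every conjugate that binds specifically and internalizes. We will run equimolar xenograft arms, including isotype, and reduce doses threefold until candidates separate. Budget for at least three weeks of blood sampling to catch late clearance, and six to seven weeks of tumour measurements.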